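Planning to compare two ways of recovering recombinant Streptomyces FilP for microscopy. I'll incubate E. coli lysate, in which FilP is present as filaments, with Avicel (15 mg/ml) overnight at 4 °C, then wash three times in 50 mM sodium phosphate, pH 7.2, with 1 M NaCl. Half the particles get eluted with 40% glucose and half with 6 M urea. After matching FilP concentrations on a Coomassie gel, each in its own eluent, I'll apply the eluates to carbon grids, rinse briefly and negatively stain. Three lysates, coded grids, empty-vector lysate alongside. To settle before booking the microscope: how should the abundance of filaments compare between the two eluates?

The two eluents release protein in different ways. Glucose competes for contacts with the cellulose surface and, like other sugars, tends to stabilise folded protein, so FilP can come off while still assembled. Urea at 6 M releases it by unfolding the coiled coils, which also takes the filaments apart. Matching Coomassie bands equalises total FilP but says nothing about its assembly state.

Could the rinse let the urea sample reassemble? FilP does polymerise when urea is removed, but it needs enough free protein to do so. Here it stays in urea until it is on the grid, and rinsing removes unbound protein along with the denaturant. What remains is mostly stuck to the carbon, so extensive reassembly is unlikely.

**I expect many more filaments in the glucose eluate**, with few or none in urea, where the grids should show mainly fine or amorphous material. Empty-vector grids should lack comparable filaments. I'll book the microscope and count equal numbers of randomly chosen fields per coded grid, treating each lysate as one replicate.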